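A gene cluster missing from a genome assembly looks like one the bacterium lacks. But at extreme GC content, assemblies begun from short reads can drop whole regions despite deep coverage, possibly through library bias or collapsed repeats. Assembling long reads independently can expose the omission.

Malaria researchers face something similar. Probes that stain one parasite species in tissue can miss some of their targets, perhaps because folded RNA blocks access, making another species seem dominant. A probe for the whole genus reveals the shortfall. In both cases, a selective method looks complete until given an outside comparison.

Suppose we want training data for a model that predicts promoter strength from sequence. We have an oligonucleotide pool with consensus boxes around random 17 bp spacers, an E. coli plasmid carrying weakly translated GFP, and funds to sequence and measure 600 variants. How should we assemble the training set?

Any route through colonies asks diverse sequences to pass one gate, and those that pass poorly leave little trace. Here the dropped regions correspond to promoters that cells cannot tolerate, probably the strongest. Survivors gain share, like the better-stained parasite, so a model could mistake their peculiarities for rules of strength. Unlike missed parasites, however, lost clones aren't waiting to be found by a better stain.

Near-optimal promoter libraries can lose most members before colonies appear, and reducing translation need not save them. What remains has an artificially low maximum and is enriched for motifs that restrain transcription. Before spending the budget, clone a low-activity version with 15 bp spacers and a promoterless version alongside it, in replicate, with equal DNA and the same competent cells. Compare colony yields and motif frequencies in several dozen clones each. Treat random picks as representative only if both agree.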